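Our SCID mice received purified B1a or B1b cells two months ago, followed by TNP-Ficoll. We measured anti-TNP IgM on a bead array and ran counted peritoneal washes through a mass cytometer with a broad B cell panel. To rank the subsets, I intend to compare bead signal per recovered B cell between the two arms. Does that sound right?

That ratio could hide a difference, because B1a recipients may now also carry B1b cells. Identify B1 cells with CD5 excluded from clustering, then split them by CD5. For every mouse, multiply each subset's fraction of live events by the live wash count. Plot anti-TNP IgM against each number, looking within arms. Antibody that tracks B1b numbers in both arms, better than it tracks total B1 numbers, suggests CD5-negative responders. Evidence for such drift is sparse and differs among labs, so check your animals' composition first.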